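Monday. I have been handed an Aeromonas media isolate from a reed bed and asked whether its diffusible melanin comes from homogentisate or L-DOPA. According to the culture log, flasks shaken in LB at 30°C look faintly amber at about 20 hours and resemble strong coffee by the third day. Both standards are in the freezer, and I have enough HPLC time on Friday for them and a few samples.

Coffee-coloured broth is tempting, but I need the molecules that have not yet become pigment. Even midway through darkening, homogentisate could be undetectable. I will inoculate at noon, watch from early tomorrow, and sample the moment I see amber, whatever the clock says. That supernatant gets acidified and frozen straight away for Friday. The window may be under half a day on either side, although few strains have been checked, so I will also collect six hours before the expected onset and six hours after. A blank from brown broth would only tell me to look earlier.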